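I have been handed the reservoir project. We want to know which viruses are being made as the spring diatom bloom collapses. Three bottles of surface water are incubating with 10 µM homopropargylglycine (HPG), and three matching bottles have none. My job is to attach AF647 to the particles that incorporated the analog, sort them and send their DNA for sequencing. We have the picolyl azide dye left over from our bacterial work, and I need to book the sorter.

Most people would borrow the bacterial recipe and click for 30 minutes. But a virion carries very little protein and sits near the cytometer's detection limit, so labeling that suits cells can leave it in the noise. More dye risks more background. I will start with six hours, no oxygen and very dilute dye, which can brighten particles while lowering background. Excluding oxygen preserves catalytic Cu(I) and should limit DNA damage.

First I will concentrate the particles from each bottle and wash them three times with 0.02 µm-filtered PBS on 100 kDa filters. I will bubble every buffer and reagent with argon. Fresh cocktail will bring each sample to about 250 µL with 0.5 mM CuSO₄, 2.5 mM THPTA, 25 mM aminoguanidine, 25 mM sodium ascorbate and just 0.1 µM AF647-picolyl-azide. The tubes then stay closed, with little headspace, for six hours in the dark at room temperature.

Afterward I will wash on 100 kDa filters, counterstain with SYBR Gold, hold at 4 °C and sort within 12 hours. That means booking an evening slot. I will gate AF647 against side scatter, taking the threshold from no-HPG controls clicked equally long. Those will also expose chlorophyll from diatom debris. Sorted particles get liquid nitrogen freezing, alkaline lysis and multiple displacement amplification.

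Six hours is a default from coastal water, so I should check it here. I will split labeled and control concentrates between 30 minutes and six hours, compare separation at fixed settings, look for both stains by microscopy, and compare viral contigs at equal particle numbers and sequencing depth. I will shorten the reaction only if the population still resolves adequately.

My report should say that RNA viruses and genomes under 10 kb may be missed, and that amplifiable DNA does not prove genomes are intact.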